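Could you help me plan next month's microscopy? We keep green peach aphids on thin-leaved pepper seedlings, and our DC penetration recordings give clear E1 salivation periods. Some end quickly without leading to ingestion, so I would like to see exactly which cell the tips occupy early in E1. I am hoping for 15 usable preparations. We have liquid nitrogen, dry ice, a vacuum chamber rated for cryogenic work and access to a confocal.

The usual move is to pour nitrogen straight over the aphid, but the flow tends to throw it off and take the stylets out with it. Your most important change is to put the leaf between the stream and the insect.

Build a holder that can turn over, with a hole giving the aphid access. Strap in a leaf without detaching it, and terminate the gold wire on the holder so that everything moves as one. Start with the underside upward. When the aphid has a grip, roll it gently into the hanging position, leaving room to pour from overhead. If feeding has begun, make sure the trace carries on.

Pump down the nitrogen for several minutes until it solidifies, which should reduce the insulating boiling on contact. Untreated nitrogen may also do, if you test it. When E1 starts, vent the chamber and pour onto the leaf's upper side within about 15 seconds, recording all the while.

Pack powdered dry ice over the leaf immediately, then cut it free into 95% ethanol at −78.5 °C. Give it two days or more there, one day or more at −20 °C, and a slow warming in a foam box.

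Scan the lower surface in ethanol with your stereomicroscope, lit from beneath. Don't discard a leaf because the aphid has vanished, as bodies usually break off their stylets. Work down from the upper surface, through the xylem to the phloem. Only then take about 50 mm² around the stylets to stain and image. Confirm that E1 ran until freezing and that you can see the tips, and log unclear cells as uncertain.

Book at least 30 to 45 freezes, plus some for dissection accidents, since just a third to a half will hold stylets. This advice derives from handling small aphids on thin melon leaves, with no measurement of the gain, so let a pepper pilot confirm tissue quality and set your final numbers.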